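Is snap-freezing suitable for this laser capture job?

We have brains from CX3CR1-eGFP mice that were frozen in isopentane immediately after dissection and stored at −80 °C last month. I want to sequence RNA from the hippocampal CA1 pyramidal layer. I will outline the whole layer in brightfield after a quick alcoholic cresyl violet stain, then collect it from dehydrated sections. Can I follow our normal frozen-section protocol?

Best answer: Plain snap-freezing is the standard preparation, and its weakness is that soluble eGFP usually ends up too faint for picking cells. When capture depends on that fluorescence, you perfuse with 20% sucrose and soak the unfixed brain overnight in 30% sucrose before freezing, which keeps bright cells visible without the RNA losses of fixation.

You, however, are finding a stained layer in brightfield, so eGFP brightness has no bearing on what you collect. Follow your normal protocol: section, stain quickly with RNase-free reagents, dehydrate, capture and check RNA integrity.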